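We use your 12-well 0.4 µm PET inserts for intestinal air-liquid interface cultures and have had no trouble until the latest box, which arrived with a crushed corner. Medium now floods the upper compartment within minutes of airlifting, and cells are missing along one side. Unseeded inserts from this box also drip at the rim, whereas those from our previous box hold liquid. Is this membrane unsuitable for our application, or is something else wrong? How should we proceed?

This looks like shipping damage to the seal between the membrane and the insert wall. The 0.4 µm PET membrane is suitable for intestinal air-liquid interface culture, as your earlier results show. Dripping at the rim of unseeded inserts points to a physical defect, and a lifted or cracked edge would explain both the rapid flooding and the cell loss on one side. A bonding fault in that lot is also possible, but the next steps are the same.

1. Stop using the box and set it aside with its packaging. Even inserts that hold liquid may no longer be sterile.
2. Send us the catalogue, lot and order numbers with your replacement request, plus photographs of the crushed corner and a dripping insert. Include the lot number of the good box, and tell us your next seeding date. Ask for a different lot if one is available.
3. Discard the flooding cultures and exclude their data, because a rim leak will not heal with more time or coating. If the cells are precious and show no contamination, you can try recovering them for re-expansion, kept apart from your other cultures.
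4. Use any inserts left from the previous box in the meantime. If there are none, keep the cells in expansion culture until replacements arrive.
5. Check two or three replacements before committing cells. Suspend them in a dry plate, add 0.5 mL of sterile medium to each, and look for drops at the rim after 30 minutes. You can then coat and seed as usual.

There is no reason to change your protocol. If sound inserts later let medium through slowly, over hours, check that the monolayer was fully confluent before airlift and that the basal medium is not standing well above the membrane. If inserts from an undamaged box also drip at the rim, let us know straight away, as that would suggest a manufacturing fault.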